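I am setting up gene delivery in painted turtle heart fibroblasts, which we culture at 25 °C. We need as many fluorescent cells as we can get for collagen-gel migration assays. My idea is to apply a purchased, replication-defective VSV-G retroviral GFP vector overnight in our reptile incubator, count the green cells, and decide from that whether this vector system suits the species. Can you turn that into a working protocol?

Make the first experiment a comparison of infection temperatures. A single infection at 25 °C could lead you to reject a vector that works. Loggerhead sea turtle skin fibroblasts transduce poorly with this system at the 26 °C used to grow them, yet about a third are transduced at 37 °C. You have a different species and tissue, so you need to find out both whether warmth helps and whether your cells withstand it.

1. Seed three plates equally from one dividing culture and let the cells attach at 25 °C. Give each plate three wells for vector and three that will receive none.
2. Working at biosafety level 2, prepare one mixture from a single vector batch and add the same dose to every infection well.
3. Incubate one plate at 25 °C, one at 30 °C and one at 37 °C for 16 hours. Keep the medium and other conditions matched.
4. Replace the medium in all wells and keep every plate at 25 °C for a week.
5. During that week, watch the vector-free wells for detachment and renewed growth. They show what the temperature alone does, and later provide your fluorescence background.
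6. Count live GFP-positive cells per well, and check that they are dividing. Base your choice on that count, since a well with few survivors can have an impressive percentage and still be useless for your gels.

This will tell you whether a warm infection pays off, though it will not explain any difference.

If all three plates have very few green cells, you cannot yet judge the system. Verify the titre on a readily transduced line and check that your fibroblasts are proliferating. If 25 °C matches the warmer plates or already fills your needs, stay with it. If a warmer plate gives more live green cells that resume dividing, adopt the best temperature for the 16-hour infection and do everything else at 25 °C.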